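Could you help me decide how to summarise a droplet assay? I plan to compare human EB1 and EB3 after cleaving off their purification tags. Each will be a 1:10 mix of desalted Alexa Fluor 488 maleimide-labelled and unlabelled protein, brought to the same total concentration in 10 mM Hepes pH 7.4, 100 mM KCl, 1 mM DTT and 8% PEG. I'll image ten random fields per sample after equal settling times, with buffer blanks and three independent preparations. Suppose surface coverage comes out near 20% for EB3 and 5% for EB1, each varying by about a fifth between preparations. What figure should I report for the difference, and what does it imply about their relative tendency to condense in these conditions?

The obvious summary is that EB3 gives about fourfold greater coverage than EB1. Combining the two 20% spreads gives roughly 28%, or about 4 ± 1.

Could the dye create that gap? It would have to affect one protein far more than the other, yet both carry the same hydrophilic dye, free dye has been removed, and about nine molecules in ten are unlabelled. A small shift is possible, but a fourfold one is unlikely.

The straightforward reading holds. Report 20 ± 4% versus 5 ± 1%, with preparations as replicates (n = 3). The roughly fourfold difference in coverage indicates that EB3 condenses more readily at this concentration in this buffer.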